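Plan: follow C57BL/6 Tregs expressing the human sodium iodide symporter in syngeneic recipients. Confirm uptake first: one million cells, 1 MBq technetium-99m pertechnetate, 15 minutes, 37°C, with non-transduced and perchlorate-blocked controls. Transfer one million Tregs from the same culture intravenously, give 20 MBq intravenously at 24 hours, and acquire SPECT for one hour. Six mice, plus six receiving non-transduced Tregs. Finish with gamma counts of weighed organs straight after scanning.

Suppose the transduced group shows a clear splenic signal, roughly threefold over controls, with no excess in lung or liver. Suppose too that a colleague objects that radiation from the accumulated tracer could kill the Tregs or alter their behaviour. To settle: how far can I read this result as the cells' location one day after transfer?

Your colleague's concern has a real basis, since lymphocytes are radiosensitive and technetium-99m emits short-range electrons as well as gamma rays. The timing matters, though. Provided the uptake-test aliquot is discarded, the transferred cells spend their first 24 hours without any tracer. To create a false location, radiation would have to drive substantial migration into the spleen within roughly an hour, whereas death and functional changes generally take several hours or longer to develop. Rapid damage would also tend to reduce uptake, which needs an intact membrane and sodium gradient.

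Symporter imaging grew out of thyroid work, where a compact mass of well-perfused, strongly expressing cells concentrates tracer. Tregs are small and can disperse widely. Your uptake test checks that their transporter works, and a threefold splenic excess indicates that enough have gathered there to be seen. However, the same number spread through the liver, which is roughly ten times heavier or more, could be lost in background. Small populations in lung, marrow or lymph nodes could also be missed.

Blood-borne tracer and spillover from the neighbouring stomach could mimic splenic uptake, but both should be similar in your non-transduced recipients. Counting the excised spleens removes the spillover altogether, so agreement with the scans would settle that point.

You can read the result as showing that viable, reporter-expressing cells from your Treg culture are concentrated in the spleen about one day after transfer. Radiation does not undermine that reading, although it would need checking if you went on to repeat scans or test suppressive function. Report lung and liver as having no detectable excess, rather than no cells, and do not convert the threefold signal into a fraction of the injected cells without calibration.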